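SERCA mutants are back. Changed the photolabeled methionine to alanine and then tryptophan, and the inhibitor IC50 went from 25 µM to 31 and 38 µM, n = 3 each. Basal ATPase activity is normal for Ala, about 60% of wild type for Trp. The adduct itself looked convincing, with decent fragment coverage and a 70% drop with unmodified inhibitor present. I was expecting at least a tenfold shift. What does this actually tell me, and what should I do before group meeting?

The methionine probably lies near the bound inhibitor but contributes little affinity. Diazirines and other photolabels report proximity, and the labeled residue can sit one or two helical turns from the parent's pocket. Shifts of 1.2- and 1.5-fold may be noise, and Trp's reduced activity makes it harder to interpret. Alternatively, you labeled a real site that doesn't drive inhibition.

Before group meeting, compare log IC50s with confidence intervals, normalize Trp activity to SERCA expression, and dock both probe and inhibitor in E1 and E2 structures, looking for pockets within about 11 Å of the methionine. Present it as a competable site whose function is unproven.

Next, mutate three or four residues lining the best pocket, keeping lipid and calcium constant because both can affect potency. Photolabel those mutants too. Losing both labeling and inhibition in an active pump supports this site. Lost pocket labeling with unchanged inhibition suggests another functional site, so revisit any other reproducible adducts, including those the inhibitor didn't reduce.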